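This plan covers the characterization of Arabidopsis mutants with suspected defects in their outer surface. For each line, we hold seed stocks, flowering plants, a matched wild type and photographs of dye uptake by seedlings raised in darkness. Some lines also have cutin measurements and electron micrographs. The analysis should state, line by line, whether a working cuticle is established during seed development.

The usual approach is to classify lines by seedling staining, but this can blame embryogenesis for a barrier that fails only after germination. Normal cutin amounts or a continuous layer in micrographs cannot settle the matter, because leaky mutants can have either.

We will therefore classify lines by staining their embryos once these fill the seed and before they dry. A wild-type age series will fix the harvest day, since normal embryos only start excluding dye around mid torpedo. Siliques will come from dated flowers, and each mutant's stage will be confirmed visually.

Uninjured, dissected embryos will be dipped in baskets for one minute in 0.05% (w/v) toluidine blue containing 0.4% (v/v) Tween 20, washed five times in tap water, and photographed beside undyed controls. We will score the frequency and extent of staining across many embryos, listing malformed ones separately.

Provided wild type stays largely clear, leaky embryos and seedlings will support an embryonic defect. Leaky seedlings alone will point to later failure. How often the stages disagree is unknown, so every line gets both tests.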